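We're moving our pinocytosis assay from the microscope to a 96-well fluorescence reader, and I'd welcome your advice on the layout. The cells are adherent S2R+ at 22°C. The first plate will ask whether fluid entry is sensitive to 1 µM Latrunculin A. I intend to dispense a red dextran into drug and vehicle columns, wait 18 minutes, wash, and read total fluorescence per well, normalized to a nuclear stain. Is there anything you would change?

Reading every well after one long incubation is the standard layout, but it can make a strong entry inhibitor look inactive. A well's fluorescence is uptake minus release. Your cells recycle fluid within minutes, and latrunculin suppresses both processes, so the treated wells catch up. Changing the detector doesn't alter that.

Prepare a second plate with a 1-minute incubation, handling one column at a time so that the timing is accurate. Use 1–2 mg/mL of a pH-insensitive dextran. End both incubations 30 minutes after adding drug or vehicle, which means 29 minutes of pretreatment for the brief one and 12 for your original. Stop with cold washes. Subtract readings from cells exposed on ice, and check that the brief vehicle signal stands clearly above them.

Now compare the drug-to-vehicle ratios of the two plates. If inhibition is strong at 1 minute and weaker at 18, add a release plate: preload for 2 hours, chase in dextran-free drug or vehicle for increasing times, and read what remains. In that case, adopt the 1-minute format as your entry assay.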